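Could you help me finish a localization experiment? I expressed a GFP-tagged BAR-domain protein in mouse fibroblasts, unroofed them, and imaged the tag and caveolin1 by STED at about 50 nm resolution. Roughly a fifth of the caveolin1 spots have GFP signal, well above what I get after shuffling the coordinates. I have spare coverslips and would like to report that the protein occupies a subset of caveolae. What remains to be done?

Your overlap has two possible explanations. Caveolae often adjoin clathrin-coated structures, so a protein on clathrin rims can touch a fifth of them, just as a true partner can. Shuffling destroys that adjacency, so both beat chance. A uniform membrane marker cannot separate them either.

1. Stain the spare coverslips for all three targets together. Use an Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Deplete the first two at 775 nm and the third at 592 nm.
2. Prepare parallel samples with cavin1 as a caveolar reference and dynamin2 as a clathrin-associated reference.
3. Score each caveola for above-background GFP within about 75 nm of its center. Score clathrin structures and their rims too.
4. Calculate the positive fraction separately for caveolae near and far from clathrin, dividing them at 100–150 nm from its edge. This split is unvalidated, so try several distances.

Report a caveolar subset if the signal follows caveolae, persists far from clathrin, and exceeds both chance and dynamin2. Overlap confined to clathrin's neighbors leaves the claim unproven.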